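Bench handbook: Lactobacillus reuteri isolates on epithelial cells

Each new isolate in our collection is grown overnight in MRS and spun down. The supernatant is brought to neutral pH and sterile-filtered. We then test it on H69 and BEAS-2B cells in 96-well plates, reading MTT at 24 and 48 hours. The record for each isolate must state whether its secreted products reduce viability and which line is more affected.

A quick test at 10% could label a harmless isolate toxic to airway cells. Plain MRS can halve the BEAS-2B reading at about 3% after one day, while H69 withstands roughly tenfold more.

1. Run pH-matched, uninoculated broth on each line under your exact assay conditions, because neutral broth still harms cells and the guide values are provisional.
2. Dilute broth and supernatant twofold from 4% to 0.0625%, because BEAS-2B may tolerate only a fraction of a percent. Add doses approaching 40% for H69 to locate its limit.
3. Compute 100 × (treated − blank)/(untreated − blank), so that broth damage remains visible.
4. Cap the dose where broth still leaves about 90% viability. Do this for each time point, since tolerance declines with exposure.
5. Divide supernatant viability by broth viability only beneath the cap, because dying controls make unreliable denominators.
6. Plot both curves, since overlap means that no toxicity can be assigned to the isolate.
7. Compare lines at a shared dose beneath both caps. Otherwise you may merely rank their sensitivity to MRS.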